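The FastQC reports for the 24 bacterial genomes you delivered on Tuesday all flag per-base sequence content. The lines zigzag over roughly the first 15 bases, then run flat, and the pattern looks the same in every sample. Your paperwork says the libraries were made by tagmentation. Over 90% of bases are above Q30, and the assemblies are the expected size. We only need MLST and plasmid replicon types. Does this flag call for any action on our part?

No, you don't need to take any action. This is the normal pattern for tagmentation libraries, and the data are suitable for MLST and plasmid replicon typing as delivered.

The transposase that fragments the DNA has a mild preference for certain sequences, so the first 15 or so bases of the reads have an uneven composition. FastQC expects a balanced composition at every position and flags this routinely. Those bases are real genomic sequence, so there is no benefit in trimming them or reassembling. The flat lines afterward, the consistency across all 24 samples, the Q30 figure and the assembly sizes all point to a good run.

You can go straight ahead with your existing assemblies, using the mlst program or PubMLST for sequence types and PlasmidFinder for replicons. For PlasmidFinder, choose the database that matches your organism. Thresholds of 95% identity and 60% coverage are the usual starting point. Run it before filtering out short contigs, since replicons can sit on them, and record the database versions for your report.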